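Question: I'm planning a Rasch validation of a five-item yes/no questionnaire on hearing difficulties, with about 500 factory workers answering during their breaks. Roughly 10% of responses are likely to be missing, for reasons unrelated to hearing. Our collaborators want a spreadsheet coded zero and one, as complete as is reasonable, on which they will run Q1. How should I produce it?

Best answer: You'll be supplying stand-in values to people who will test the pattern of the whole table. For that purpose, the stand-ins need to vary as real outcomes do. Picking the winner every time gets the most individual cells right, but turns "usually" into "always", which distorts the frequencies being tested.

For workers with a two-thirds chance of reporting trouble on the telephone, about a third of the blanks should become no. Make them all yes, and likewise across other items, and Q1 sees counts that the Rasch curves don't predict. Your collaborators could reject the questionnaire because of the spreadsheet.

Even with only 10% missing completely at random, entering the likeliest Rasch answer raises false rejection from one in twenty to about one in five. With more gaps it becomes the usual result, and their refitting won't undo it.

Instead, fit the observed answers by marginal maximum likelihood, and estimate each worker's level θ and each item's difficulty δ. For each blank, calculate p = 1/(1 + exp(δ − θ)), generate a uniform random number between zero and one, and enter 1 if it falls below p. This keeps rejection close to nominal. Fill only the rows with at least three real answers, leaving the rest as observed. Send the difficulties from your initial fit along with the spreadsheet, because even random filling can distort their spread.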